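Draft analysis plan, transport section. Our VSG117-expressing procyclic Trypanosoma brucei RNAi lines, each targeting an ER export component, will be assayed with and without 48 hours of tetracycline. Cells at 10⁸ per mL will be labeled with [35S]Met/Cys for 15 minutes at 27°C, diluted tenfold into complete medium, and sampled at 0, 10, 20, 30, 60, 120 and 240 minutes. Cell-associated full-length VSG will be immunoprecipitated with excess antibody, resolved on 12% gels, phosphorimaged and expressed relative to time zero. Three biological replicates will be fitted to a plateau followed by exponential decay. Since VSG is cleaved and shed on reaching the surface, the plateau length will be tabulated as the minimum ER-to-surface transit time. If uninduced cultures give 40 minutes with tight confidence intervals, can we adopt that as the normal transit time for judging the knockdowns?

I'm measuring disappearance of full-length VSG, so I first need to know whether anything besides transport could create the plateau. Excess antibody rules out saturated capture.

My other dependence is on the time zero sample, since I divide everything by it. Does it contain all the labeled VSG there will ever be? If so, full-length protein in the cells plus fragment in the medium can never exceed it. If labeling continues, my reference is too low, and cells can be shedding while still reading 100%. I planned to discard the medium, so I couldn't tell.

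An excess of cold methionine and cysteine would ordinarily reassure me, and nothing in the plan predicts otherwise. The warning comes from a limited set of experimental results rather than from argument. Certain VSG-expressing procyclic RNAi lines go on labeling protein for up to roughly 30 minutes after dilution, for reasons that remain unconfirmed. That is enough to create or stretch my plateau, however reproducible it is.

I therefore can't take 40 minutes as normal transit. I'll repeat the baseline with cycloheximide present from the moment of dilution, trying 100 µg/mL, and treat the knockdowns identically. I'll also save and immunoprecipitate the medium to confirm that the summed signal stays level through the first half hour. Once it does, I can compare rates of full-length loss between each induced culture and its uninduced partner.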